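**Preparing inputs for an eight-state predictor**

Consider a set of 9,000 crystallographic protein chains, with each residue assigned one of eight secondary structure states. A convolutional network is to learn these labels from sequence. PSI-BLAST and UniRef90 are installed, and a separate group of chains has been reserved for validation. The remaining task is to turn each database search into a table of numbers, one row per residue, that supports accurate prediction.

Build the table from the first two search rounds together. Tradition keeps only the third, but a profile that excels at finding remote relatives need not describe the query well. Those relatives can differ in local structure, which probably explains why accuracy tends to slip with every later round. Expect round 3 alone to cost one or two percentage points.

Run each full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, name the output with `-out_ascii_pssm`, and permit thousands of hits. Check that both matrices exist, duplicating the first if the search converged early. Each row then consists of 20 log-odds from round 1, 20 from round 2, and the one-hot residue code. Leave the log-odds raw, since a sigmoid compresses strong scores and may cost a little accuracy. The percentage columns are a considerably poorer substitute.

The advantage has not appeared in every laboratory. Test the stack against single rounds on validation chains with several seeds, and reserve the final evaluation for chains below 25% identity to all training and validation data.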